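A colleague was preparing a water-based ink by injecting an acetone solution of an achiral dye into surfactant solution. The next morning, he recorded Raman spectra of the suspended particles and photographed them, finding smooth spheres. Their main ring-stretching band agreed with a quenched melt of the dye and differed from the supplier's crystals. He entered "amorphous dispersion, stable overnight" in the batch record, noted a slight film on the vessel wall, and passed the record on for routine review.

This entry could certify a dispersion that has already crystallized. The comparison argues against the supplier's form alone. Another polymorph might match the melt at that band and have grown inside droplets without disturbing their shape. Evidence for this comes from limited pharmaceutical work, so the dye needs its own check.

The main omission is an independent test of order. He should prepare fresh batches and examine suspension, wall film and any sediment separately, just after mixing, through the first hour and next morning. Each should be measured promptly and wet, by diffraction or by rotation between crossed polarizers. A dark second harmonic image would settle nothing, because achiral dyes often form centrosymmetric crystals.

He should also inspect the complete spectra, including 2850–3100 cm⁻¹, for shifts and shoulders, using the melt and about five averaged crystal orientations as references. Powder diffraction can confirm a new form, though drying may alter it.

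The entry can stand if the overnight samples match the melt throughout and reveal no order.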